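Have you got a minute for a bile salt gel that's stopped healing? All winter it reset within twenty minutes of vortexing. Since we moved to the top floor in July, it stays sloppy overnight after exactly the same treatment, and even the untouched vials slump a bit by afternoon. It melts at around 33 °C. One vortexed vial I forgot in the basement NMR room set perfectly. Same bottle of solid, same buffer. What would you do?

Your new lab is almost certainly too warm. A top floor in July can get close to 33 °C, where the network barely reforms, which fits both the afternoon slump and the basement vial.

1. Vortex two vials, leaving one on the bench and one in a 20 °C bath. If only the cooled one resets in about twenty minutes, you have your answer.
2. Log the bench temperature for a day, including any direct sun.
3. Store and test samples in a bath or cooled incubator at your winter temperature, or work downstairs.

Melt and reset the slumped vials before reusing them, so they share the same history. Avoid the fridge as a shortcut, since cold can change the network or precipitate the gelator.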